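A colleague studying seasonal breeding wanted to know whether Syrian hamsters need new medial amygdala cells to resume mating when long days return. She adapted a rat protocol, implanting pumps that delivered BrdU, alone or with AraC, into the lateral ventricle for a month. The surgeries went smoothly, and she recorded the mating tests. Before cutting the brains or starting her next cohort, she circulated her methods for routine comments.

The route needs another look. In rats, ventricular BrdU and AraC mainly affect periventricular progenitors and apparently miss the medial amygdala. Sparse labeling or normal mating could therefore reflect delivery alone. That evidence is qualitative, and hamsters need testing directly. She should inject BrdU intraperitoneally each day in a pilot comparing infused AraC with vehicle, then compute 1 − (mean AraC count ÷ mean vehicle count) in the amygdala and a periventricular control. Suppression in both justifies continuing. Suppression confined to the control calls for validated local infusion or another target.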